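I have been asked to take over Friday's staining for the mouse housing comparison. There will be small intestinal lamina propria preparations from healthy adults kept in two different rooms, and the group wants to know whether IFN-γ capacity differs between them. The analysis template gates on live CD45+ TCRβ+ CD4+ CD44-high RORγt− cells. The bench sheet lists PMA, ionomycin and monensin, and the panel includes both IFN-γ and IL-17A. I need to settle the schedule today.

Gut tissue and an IFN-γ readout make me pause over the stimulus. If the target were the RORγt+ γδ T cells in these same preparations, PMA and ionomycin alone would make them look like nonproducers. I would give those cells 3 hours with IL-23 first, since even IL-12 undercounts the ones that make IL-17 and IFN-γ together.

The template, however, selects TCRβ+ CD4+ cells that lack RORγt. These are antigen-experienced αβ T cells, and the Th1 cells among them make IFN-γ readily on direct stimulation. The reason for priming does not apply, so I will follow the bench sheet.

I will count each preparation and plate equal numbers of viable cells into two wells of complete medium. One gets PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin as GolgiStop at 1 µL/mL. The other gets only GolgiStop. Both go to 37°C for 4 hours. I will interleave mice from the two rooms so that processing order cannot pass for a housing effect.

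Afterward I will wash in cold PBS, apply the viability dye, block Fc receptors and stain the surface markers. I will then fix and permeabilize with transcription factor buffer and stain RORγt, IFN-γ and IL-17A. PMA can lower surface CD4, so I must check that the gate still captures the dimmer cells.

For each well, I will divide the IFN-γ+ count by the total count in the template's gate and multiply by 100. Subtracting the monensin-only value gives me one result per mouse. I will keep the cage identities with those results, because cage mates are not fully independent.

The report will describe this as IFN-γ capacity after PMA and ionomycin. I have no cytokines to order and can book the cytometer for the usual time.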